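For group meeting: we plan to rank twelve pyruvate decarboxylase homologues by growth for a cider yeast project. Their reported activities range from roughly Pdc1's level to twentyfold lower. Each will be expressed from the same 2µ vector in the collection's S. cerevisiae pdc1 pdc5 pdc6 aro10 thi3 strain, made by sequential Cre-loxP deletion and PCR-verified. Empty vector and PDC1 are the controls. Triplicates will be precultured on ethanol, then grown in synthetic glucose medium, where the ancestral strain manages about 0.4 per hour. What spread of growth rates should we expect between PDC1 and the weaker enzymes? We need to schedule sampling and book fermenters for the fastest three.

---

Will growth depend on the enzyme at all? Yes, because yeast without pyruvate decarboxylase cannot grow in ordinary glucose batch culture. The empty vector should fail. The ethanol preculture should let every strain start out alive.

Will growth then scale with activity? I doubt it. Normal yeast has spare decarboxylase capacity, and a 2µ vector supplies many gene copies. Selection can also enrich cells with more copies of a weak homologue. A twentyfold activity range could therefore shrink to a small growth difference.

Does the PDC1 control have to reach 0.4 per hour? No, that figure belongs to the ancestor. This host carries a plasmid burden and lacks Thi3, which helps regulate thiamine genes. Thiamine in the medium should make that loss minor. What about its construction? Repeated Cre-loxP deletion leaves several loxP sites, and Cre can recombine them across chromosomes. PCR showing that the genes are gone need not exclude rearrangements or other acquired defects. I cannot tell whether this stock has any. But nothing given shows that it can still grow at the ancestral rate.

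What would a lower ceiling do? A slower host needs less flux, so even weak enzymes could meet its demand. The strains would bunch together, and the fastest three might reflect copy number or clone differences.

I therefore expect a narrow spread, with most homologues close to PDC1 and perhaps only the weakest lagging. PDC1 itself may fall well below 0.4, possibly to half that. I am fairly confident about the compression and much less sure of the absolute rate.

Before booking fermenters, I would run PDC1 and the weakest homologue beside the ancestor carrying empty vector, sampling every two hours and allowing two days. Set the schedule from those curves. If the two enzymes overlap, choose your three by activity in cell extracts instead.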